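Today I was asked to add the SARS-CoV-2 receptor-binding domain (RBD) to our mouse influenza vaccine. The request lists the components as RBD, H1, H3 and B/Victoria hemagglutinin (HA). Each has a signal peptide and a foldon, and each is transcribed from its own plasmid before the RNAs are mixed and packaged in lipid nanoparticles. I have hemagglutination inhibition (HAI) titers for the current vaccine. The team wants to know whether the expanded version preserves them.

The usual approach is to add the new antigen and compare titers, without caring about order. Its flaw appears when the antigens share one protein chain. A domain ahead of B HA can lower HAI against B, and sometimes against its neighbor, despite foldons and long linkers. For a fusion, I would put B directly after the signal peptide and RBD last.

Here, though, four plasmids give four transcripts. B HA already follows its own signal peptide, and sharing a nanoparticle does not join the proteins. Its place on the request means nothing, so I will use the constructs as they are.

1. I will check each RNA's integrity and confirm that it yields full-length protein in cultured cells.
2. I will prepare the current vaccine and the version with RBD, holding the dose of each HA mRNA constant, and check particle size and encapsulation.
3. I will agree with the team on the largest acceptable titer loss, and use the spread in our existing titers to choose group sizes.
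4. I will randomize mice to the two vaccines and a buffer control, then prime, boost and bleed them on one schedule. The old titers cannot replace a concurrent control.
5. I will measure HAI against all three strains on coded sera, and measure RBD-binding IgG to confirm that the addition works.
6. For each strain, I will calculate d, the mean log2 titer with RBD minus the mean without it. The geometric mean titer ratio is 2^d. If the confidence limits for d are L and U, those for the ratio are 2^L and 2^U.

If every lower limit clears our agreed margin, I will report that the influenza responses are preserved. An interval that straddles the margin leaves that strain unresolved. No recloning is needed, so I can book the formulation run.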